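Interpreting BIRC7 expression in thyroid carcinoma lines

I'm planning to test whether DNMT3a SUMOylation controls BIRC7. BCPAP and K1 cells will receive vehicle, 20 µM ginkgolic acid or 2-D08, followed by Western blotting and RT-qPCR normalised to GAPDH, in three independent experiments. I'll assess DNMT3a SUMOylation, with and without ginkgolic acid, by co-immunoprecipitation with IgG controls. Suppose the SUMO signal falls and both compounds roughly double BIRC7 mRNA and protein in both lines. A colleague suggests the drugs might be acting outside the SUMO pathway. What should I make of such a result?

The obvious reading is that SUMOylation normally restrains BIRC7, so inhibiting it raises the transcript and, with it, the protein.

Your colleague's concern would carry real weight if you had used only one compound. Ginkgolic acid is a lipid-like molecule with several other activities at micromolar concentrations, and 2-D08 is a flavone that can inhibit some kinases. However, they are chemically unrelated and block different steps: ginkgolic acid inhibits the SUMO E1 enzyme, while 2-D08 blocks SUMO transfer from the E2, UBC9. For side effects to explain your result, the two would need either a shared second target or separate ones that happen to raise BIRC7 by about the same amount in both lines. That is possible, but much less likely than an effect through the pathway they are known to share. Your co-immunoprecipitation also shows that ginkgolic acid reduces SUMOylation at the dose used. A fall in GAPDH is a poor alternative explanation, since both its mRNA and its abundant, stable protein would have to halve.

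The straightforward reading therefore holds. You would have good pharmacological evidence that reducing SUMOylation raises BIRC7 about twofold in BCPAP and K1 cells. Because the inhibitors affect many SUMO substrates, describe DNMT3a as the candidate mediator, which a SUMO-site mutant could test next. The result fits your hypothesis, and action outside the SUMO pathway is an unlikely explanation for it.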